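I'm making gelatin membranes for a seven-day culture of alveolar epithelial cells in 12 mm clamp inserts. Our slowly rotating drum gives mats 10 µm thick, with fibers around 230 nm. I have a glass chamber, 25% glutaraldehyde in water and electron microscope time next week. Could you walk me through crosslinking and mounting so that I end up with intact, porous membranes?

Spin your gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers and crosslink the two as one piece. Your chamber will be very humid, and gelatin alone can swell and fuse there. Framing will not stop that, and weak glutaraldehyde leaves membranes that dissolve too soon. PVP appears to take the moisture instead. It collapses without swamping the gelatin, supports mounting and remains soluble.

1. Spin 10% w/v PVP (1.3 MDa) in ethanol to about 175 µm. Begin at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Deposit your 10 µm of gelatin directly onto it, calibrating thickness by volume dispensed. Keep the stack desiccated, and reserve a piece for imaging.
3. Working in a fume hood, close the stack in the chamber above your 25% solution for 90 minutes at room temperature. An hour is unlikely to be enough for a week of culture.
4. Image both faces of a spare, and measure about 100 gelatin fibers before and after treatment. You want separate fibers of unchanged width on top. A film underneath is expected.
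5. Clamp the dry stack with gelatin facing the seeding side. The backing is brittle, so keep it flat.
6. Immerse the insert to remove the PVP. Ethanol also dissolves it, so any ethanol disinfection must follow clamping.
7. Quench for four hours in 2 M glycine, wash twice with buffered saline, and equilibrate in medium.

The mechanism is inferred and the size of the benefit is uncertain, so run gelatin alone the first time, holding mat area and chamber volume constant. Settle on the shortest exposure that lasts seven days. If fibers still merge, a drier or thicker backing is sensible but untested. Measure any mechanical properties wet and free of PVP, since the dry stack can seem ten thousand times stiffer or more.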